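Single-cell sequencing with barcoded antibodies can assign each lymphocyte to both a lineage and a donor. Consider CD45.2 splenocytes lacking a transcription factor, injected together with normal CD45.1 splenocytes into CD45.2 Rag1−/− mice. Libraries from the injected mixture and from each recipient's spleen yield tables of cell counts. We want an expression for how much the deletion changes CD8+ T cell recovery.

Let F be the final CD45.2/CD45.1 count ratio among CD8+ cells divided by the initial one. The donors differ in genotype and congenic background. Assuming that these effects multiply, F = g × b, where g belongs to the gene.

Limited evidence suggests that b can be 0.1 to 0.5 for CD8+ cells while remaining near 1 for CD4+ and B cells, so those clusters cannot supply it.

Instead, run otherwise identical transfers with wild-type CD45.2 littermates, making g = 1 and F = b. Subtraction gives log2 g = mean log2 F(mutant) − mean log2 F(control).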